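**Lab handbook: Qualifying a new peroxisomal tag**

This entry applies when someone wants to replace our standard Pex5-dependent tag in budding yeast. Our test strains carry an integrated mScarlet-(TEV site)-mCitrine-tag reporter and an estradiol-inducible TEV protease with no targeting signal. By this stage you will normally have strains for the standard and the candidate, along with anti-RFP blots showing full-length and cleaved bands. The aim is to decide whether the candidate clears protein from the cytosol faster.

The cleaved band can arise in two ways. Some reporter is cut while waiting in the cytosol. More is probably cut after arrival, because peroxisomes import folded proteins with bound partners, which could include the protease. Reading the cleaved fraction as k_cut/(k_cut + k_import) ignores the second route, so tags about tenfold apart in import before cleavage can give matching blots. Neither lysis controls nor import-deficient strains exclude this.

1. **Base the decision on where mScarlet ends up.** This matters most. An early cut separates it from the tag and strands it in the cytosol, while a late cut leaves it in the organelle.
2. **Fix reporter expression and titrate protease about a hundredfold, with a protease-free control.** Too little or too much cutting makes all tags look alike.
3. **Collect confocal images.** Require punctate mCitrine throughout and punctate mScarlet without protease. These show that targeting works, although even slow tags can produce puncta eventually.
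4. **Select one protease level for both tags.** Red signal must be measurable in both compartments for a ratio to be meaningful.
5. **Draw peroxisome masks from mCitrine.** It retains the tag whenever cutting occurs. Subtract background, then calculate B as mean red brightness in the masks divided by that in the cytosol.
6. **Calculate f = Bv/(Bv + 1 − v).** This converts brightness to the fraction imported before cleavage. Use 0.0085 for v, the share of cell volume occupied by peroxisomes.
7. **Favor the higher f, and record it as approximate.** Peroxisomes are barely resolved, and their volume changes with growth conditions.
8. **Verify independently, because protease entry has not been directly demonstrated.** Tag VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against matched *pex5Δ* strains at several expression levels. VioE's substrate crosses the membrane poorly, so less pigment means better sequestration.
9. **Retest with the intended cargo.** Residues just before the signal affect import, with basic ones generally helping.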